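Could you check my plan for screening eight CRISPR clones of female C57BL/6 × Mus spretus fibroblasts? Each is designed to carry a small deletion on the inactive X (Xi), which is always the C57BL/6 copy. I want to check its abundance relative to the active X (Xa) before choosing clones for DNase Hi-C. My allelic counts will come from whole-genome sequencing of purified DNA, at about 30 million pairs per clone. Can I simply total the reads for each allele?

Totaling all reads is the usual approach, and it misleads in DNase Hi-C of these cells, where intrachromosomal pairs exaggerate the Xi and only interchromosomal pairs should be counted. Your counts will come from purified genomic DNA, which has no such skew.

Filter for mapping quality, remove duplicates, and divide each clone's C57BL/6-to-spretus ratio on the X by its genome-wide ratio. Check the autosomes for shifts in that baseline. Go ahead with all allele-assigned reads, and choose clones near 1, karyotyping any imbalanced one you want to keep.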